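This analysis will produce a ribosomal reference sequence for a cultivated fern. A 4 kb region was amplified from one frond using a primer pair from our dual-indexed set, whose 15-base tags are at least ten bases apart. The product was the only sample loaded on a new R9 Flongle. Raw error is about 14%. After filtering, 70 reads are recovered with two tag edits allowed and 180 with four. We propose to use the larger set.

The flow cell has only ever held one sample. Permissive tag matching damages consensuses when noisy reads from pooled specimens are assigned to one another, and such pools call for a two-edit limit and more sequencing. Here there is no second specimen to supply misassigned reads, so a badly read tag still marks a product of the same PCR.

We will therefore allow four edits and keep all 180 reads. After the routine screen for co-amplified organisms such as fungi, we will build and polish the consensus as usual.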